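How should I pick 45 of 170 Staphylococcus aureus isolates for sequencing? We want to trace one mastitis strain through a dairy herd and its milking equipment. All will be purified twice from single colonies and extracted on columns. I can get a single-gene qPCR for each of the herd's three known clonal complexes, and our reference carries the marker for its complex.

Mixed cultures are what most people would ask about, but two rounds of purification should deal with those.

I would think harder about letting one gene speak for a lineage. A test that needs one short stretch of sequence is silent on any relative without it. Gene trappers run into this when splicing skips the region that their primers recognise, and a trapped gene escapes detection despite a fluorescent reporter.

If part of your strain lacks its marker, choosing only positives could hide the milking unit that links two cows. I don't know that your marker varies. But in Listeria monocytogenes, the CC9 marker lmo1118 can differ in presence between near-identical isolates, so a positive reference is no guarantee for its own clone.

I would rule isolates out only by ruling them into another complex. Calibrate all three Ct cutoffs on known positives and negatives at your working DNA concentration. Run the target assay, pass its negatives through the other two, and discard only clear positives for those. Check the species of the leftovers, including borderline calls, and sequence them before filling up with target positives. Any marker-negative genome close to your reference would show that the screen misses matches, and its reads should tell you whether the gene is absent or the PCR failed.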